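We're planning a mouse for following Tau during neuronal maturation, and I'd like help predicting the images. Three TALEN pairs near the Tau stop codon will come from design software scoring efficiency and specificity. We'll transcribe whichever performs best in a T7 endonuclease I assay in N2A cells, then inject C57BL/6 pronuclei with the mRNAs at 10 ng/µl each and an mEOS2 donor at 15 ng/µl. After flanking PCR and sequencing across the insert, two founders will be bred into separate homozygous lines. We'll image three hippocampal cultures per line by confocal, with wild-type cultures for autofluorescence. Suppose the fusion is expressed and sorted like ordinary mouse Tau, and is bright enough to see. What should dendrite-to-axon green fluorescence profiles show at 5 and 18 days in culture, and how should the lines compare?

Since the tag sits at the endogenous locus, the profiles should follow normal Tau sorting, without the dendritic spillover that overexpression can cause. Tau is widely distributed in young neurons and becomes more strongly axonal as they mature.

One concern is that the TALENs could also cut similar genomic sites. To change these images, though, a stray mutation would have to disturb neuronal polarity or Tau sorting and persist through breeding. Cutting requires two appropriately spaced binding sites, you are selecting for specificity, and unlinked mutations can segregate away. The same consequential lesion in both founders is very unlikely.

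Neurite thickness matters more in practice, because a soma or thick dendrite can look bright despite a low Tau concentration. Use comparable optical sections, subtract the wild-type background, and identify dendrites with MAP2.

At 5 days, expect appreciable green signal in the soma and young dendrites, with enrichment already emerging along the axon, often distally. At 18 days, expect a clearer rise from weak but nonzero dendritic signal to bright axons, which will form a dense network. The two lines should show essentially the same profiles and maturation, with similar brightness at matched settings.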